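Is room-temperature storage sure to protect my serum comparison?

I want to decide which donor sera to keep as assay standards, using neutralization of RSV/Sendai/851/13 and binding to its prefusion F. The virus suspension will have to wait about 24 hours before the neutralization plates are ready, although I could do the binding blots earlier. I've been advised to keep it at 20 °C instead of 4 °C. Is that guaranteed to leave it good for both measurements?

It works well for infectivity and only partly for prefusion F. With this isolate, a day at 20 °C largely preserves infectivity. Prefusion signal still falls, though less than in the fridge, and the size of that advantage is uncertain because it rests on semiquantitative dot blots.

The choice of temperature is clear. A day at 4 °C leaves essentially no infectious virus to neutralize and removes over half of the prefusion signal, so sera directed at that form would be undersold. F loses its prefusion shape, and the particles attach and are taken up without fusing. The warmer hold protects infectivity whether or not cold also harms something else in the virion.

Here is how I would run it.

1. Do the serum-binding blots as soon as the suspension is available, with all donors together.
2. Keep the remainder at a controlled 20 °C until the cells are ready.
3. At the time of use, spot held and untreated virus onto two nitrocellulose membranes, 2 µL per spot in triplicate, and let them dry.
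4. Block for 1 hour at room temperature in 4% skim milk, then rinse with 1% milk.
5. Give one membrane AM22 (1:500) and the other palivizumab (1:1000). You need both because AM22 sees only prefusion F, whereas palivizumab reports total F, which stays level even in cold-damaged virus.
6. Add HRP anti-human IgG (1:5000), develop by chemiluminescence, and record AM22/(AM22 + palivizumab) normalized to untreated virus.
7. Titrate the held suspension alongside the neutralization plates to record the actual dose. The blot cannot supply that, because noninfectious particles can keep substantial prefusion signal.

Pick your standards from binding measured on the first day and neutralization measured with the virus held at 20 °C.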